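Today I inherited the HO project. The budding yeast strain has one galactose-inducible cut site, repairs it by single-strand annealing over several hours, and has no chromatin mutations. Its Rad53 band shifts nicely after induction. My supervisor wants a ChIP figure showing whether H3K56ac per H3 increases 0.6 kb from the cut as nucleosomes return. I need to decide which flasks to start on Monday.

That Rad53 shift does not mean the mark will survive. Sirtuins apparently clear it so quickly that galactose alone would probably give me a level line despite real deposition.

I need two flasks, one with 25 mM nicotinamide from induction onward to block sirtuins. Even that flask should show only a fleeting peak, so I will monitor repair in both and collect often as product appears. I will divide H3K56ac percent input by H3 percent input, then compare with time zero. I am looking for a drug-dependent bump that an uncut locus lacks.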